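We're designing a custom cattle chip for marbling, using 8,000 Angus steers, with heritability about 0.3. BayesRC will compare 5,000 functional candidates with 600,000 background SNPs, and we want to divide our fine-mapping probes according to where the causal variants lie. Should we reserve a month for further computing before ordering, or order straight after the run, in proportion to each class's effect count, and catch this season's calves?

**Best answer:** Ordering by counts assumes that membership of a fitted model identifies the source of a signal, although one group vastly outnumbers the other and contains near copies of its members. Where effects are slight, copies and originals are hard to distinguish, and sheer numbers can win.

Your background SNPs outnumber the candidates 120 to one, and some will tag them through linkage disequilibrium. Effects credited to those tags would make the candidates look less enriched, and you could give up probes for causal variants to buy mere markers.

Take the month, and spend it on simulation. BayesRC can assign effects to the background even when the candidates include every causal variant. In simulated cattle this ranges from a few hundred to a few thousand, so you can't subtract a standard amount, and a large background count may also contain real signal. Create phenotypes from your steers' genotypes at heritability 0.3 with the same classes. Start with all causal variants among the candidates, shift progressively more into the background, and refit replicates. Keep every scenario that reproduces your counts by class and component, and choose a probe allocation that is acceptable across that whole range.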